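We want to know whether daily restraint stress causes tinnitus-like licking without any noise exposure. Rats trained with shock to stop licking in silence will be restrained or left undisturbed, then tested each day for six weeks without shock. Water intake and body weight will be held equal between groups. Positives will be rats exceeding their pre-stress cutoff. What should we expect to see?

Differences in thirst would be the usual concern, but you are matching intake and weight. What stands out is that your intervention starts just as a learned deterrent ends.

Behavior kept in check by a penalty re-emerges once the penalty is gone. Expect silent licking to pass the cutoff in both groups, whether or not restraint affects hearing. Even a gap between them would be ambiguous, because stress can alter how quickly animals lose a learned fear. You might report tinnitus when you had measured extinction.

Retain the training shock, unchanged, in both groups for all six weeks. Use the lowest one-second current that breaks spout contact, on at most half of silent licks and never in the first two seconds. Limit it to two shocks per preceding band and ten per session. Noise-induced tinnitus-like licking survives this schedule while controls stay suppressed. Whether restraint produces any is still open, but your undisturbed rats should now stay within their cutoffs, giving you a stable comparison.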